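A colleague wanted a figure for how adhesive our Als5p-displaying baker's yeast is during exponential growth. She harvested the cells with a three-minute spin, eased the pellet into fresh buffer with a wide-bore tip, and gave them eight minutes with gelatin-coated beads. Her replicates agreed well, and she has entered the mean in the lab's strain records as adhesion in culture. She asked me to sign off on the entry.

I cannot approve that label yet. Als5p responds to force, and pelleting and gently resuspending the cells just once can inflate binding by more than half, with no vortex involved. Her replicates would all share that bias. She should regrow the strain in buffered medium and pipette it slowly from the flask straight into the bead assay. If she needs a separate buffer, she should first rehearse the transfer in the culture's own medium and keep the procedure only if its binding matches that of cells that were never spun.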